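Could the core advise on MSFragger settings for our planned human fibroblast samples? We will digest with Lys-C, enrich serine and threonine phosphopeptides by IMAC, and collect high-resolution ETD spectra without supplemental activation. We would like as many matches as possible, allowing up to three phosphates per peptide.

A potentially fragile modification always makes us ask whether it will still be there on the fragments. If it mostly falls off, intact candidates supply little evidence and probably raise the score cutoff. That is the position in HCD around NCE 35, where searching phosphate purely as labile offsets beats even a hybrid search.

That advantage requires extensive phosphate loss, however, and you are using ETD alone. Electron transfer cleaves the backbone while largely preserving the modification, so intact candidates describe your spectra well.

Go ahead with a conventional search. Set 79.96633 as a variable modification on S, T and Y, allow three per peptide, and select c and z ions. Filter to 1% FDR and localize the sites as usual.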